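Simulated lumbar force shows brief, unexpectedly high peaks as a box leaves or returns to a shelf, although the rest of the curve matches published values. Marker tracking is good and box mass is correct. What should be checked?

Check how the load is transferred between shelf and hands in the model. Most likely, the full box weight switches on or off in a single frame, whereas the real transfer takes perhaps 100 to 300 ms. The model then carries the whole box at long reach while the shelf still supports some of it. This tends to inflate peaks and shift them towards pickup or placement, though not in every setup, so check yours against measured forces.

Plot lumbar force alongside hand force, box height and box acceleration, then check these in order:

- If the peaks coincide with load switching, correct the contact times and ramp the load. Ideally, derive the transfer from an instrumented shelf or handles.
- If they coincide with box acceleration spikes, shelf impact is probably being assigned to the hands. Calculate hand force from box mass and acceleration, including gravity, and subtract the shelf reaction.
- If the curve rings around contact, check filtering. Use matching cutoffs for kinematics and forces, typically about 6 Hz, and avoid filtering across an artificial step.

Without shelf measurements, foot force plates can estimate hand load: subtract the force needed to support and accelerate the body from the total ground reaction.

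Some overshoot at lift-off is real, so a peak supported by the plates, with small residuals, should stay. The maximum vertical pelvis residual should be below 5% of peak net external force; averages can hide brief errors. If the transfer cannot be recovered, vary ramp duration to show sensitivity, label the peaks provisional and report the fully supported phase separately, without calling it the task maximum.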